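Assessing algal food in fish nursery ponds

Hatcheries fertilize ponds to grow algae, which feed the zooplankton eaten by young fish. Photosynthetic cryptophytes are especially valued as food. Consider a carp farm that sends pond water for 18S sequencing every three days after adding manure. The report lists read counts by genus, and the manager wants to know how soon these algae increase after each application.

Answer this by counting cells with chloroplasts. Discarding the heterotrophs CRY1 and Goniomonas leaves reads that may still include abundant aplastidic cryptophytes, apparently classified under photosynthetic names. A rise after manuring could therefore reflect cells feeding on bacteria. Preserve water in Lugol's solution at each visit, settle a known volume, and plot chloroplast-bearing cryptophytes per milliliter. Present reads separately as plastidic and aplastidic cryptophytes combined. The evidence is narrow and may not extend to ponds, so test it by labeling cells with a general cryptophyte probe and scoring their chloroplast autofluorescence.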